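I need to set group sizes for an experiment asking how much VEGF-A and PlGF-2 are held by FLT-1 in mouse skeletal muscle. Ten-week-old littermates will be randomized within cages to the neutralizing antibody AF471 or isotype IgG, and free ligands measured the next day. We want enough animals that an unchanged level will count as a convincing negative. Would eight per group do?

Cage effects would be most people's concern, but randomizing within cages covers them.

Any power calculation here assumes that a bound pool turns into a visible rise. Yet whenever a store is measured by emptying it, the signal is roughly its size times the fraction that comes out. If that fraction is near zero, extra replicates only measure nothing more precisely.

On immobilized FLT-1, AF471 displaces mouse VEGF-A without detectably displacing PlGF-2. The reason is unknown, as is the extent in muscle. I could spend many mice on a tight interval around zero and wrongly declare PlGF-2 unsequestered.

A neutralizing antibody can free one ligand and leave another, even where their sites overlap, so displacement testing comes before group sizes. I'll preload receptor-coated wells with each ligand at 2 ng/ml for two hours. Then I'll incubate for six hours with ligand alone, ligand plus isotype, or ligand plus AF471 around the expected muscle exposure, wash, and detect what remains. After background subtraction, the fraction displaced is 1 − (antibody signal / isotype signal). I'll calculate animal numbers only for ligands that come off, and plan receptor depletion for any that stay.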